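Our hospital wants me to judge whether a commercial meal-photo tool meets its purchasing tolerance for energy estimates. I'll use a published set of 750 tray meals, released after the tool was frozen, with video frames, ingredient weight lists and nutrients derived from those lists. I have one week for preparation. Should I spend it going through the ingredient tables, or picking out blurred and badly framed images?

The vendor can't have trained on the published set, which would be the standard worry, since the tool predates its release. What matters more is that a pass or fail will rest on figures compiled from thousands of entries. A mistyped entry has no natural ceiling, so a very few can contribute more error than all the ordinary misses together.

A blurred tray will probably still draw a meal-sized estimate. Gravy listed in kilograms creates a target that no sensible estimate could approach. The tool would seem to undercount and scatter widely, and we might turn down an adequate product. Weeding out test frames may gain only a few percentage points, whereas bad weights, if present, can multiply the width of the agreement limits.

The week goes to the tables, before I see any output. I'll look for impossible meals, then for ingredients outside their usual portions or inconsistent with the totals, since a believable tray mass can conceal a bad line. I'll compare suspects with their images, correct where the evidence is independent and clear, recompute energy, and set aside what I can't mend. The committee will get errors and limits under both the published and corrected labels, a list of every change, and my advice to apply its tolerance to the corrected results.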